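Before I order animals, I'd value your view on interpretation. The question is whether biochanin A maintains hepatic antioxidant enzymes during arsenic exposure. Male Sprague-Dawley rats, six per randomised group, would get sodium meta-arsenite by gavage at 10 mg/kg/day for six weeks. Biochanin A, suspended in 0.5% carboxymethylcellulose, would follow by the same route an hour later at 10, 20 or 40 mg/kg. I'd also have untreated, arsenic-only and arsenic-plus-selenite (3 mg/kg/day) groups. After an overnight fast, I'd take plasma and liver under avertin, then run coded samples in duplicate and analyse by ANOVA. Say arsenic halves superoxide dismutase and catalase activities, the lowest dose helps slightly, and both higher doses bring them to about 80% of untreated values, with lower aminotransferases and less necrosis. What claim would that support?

Suppose the conclusion proved wrong despite well-behaved controls. One step those controls cannot see is the carboxymethylcellulose, since only the biochanin A groups appear to receive it. To explain the result, the vehicle would have to restore more than half of the lost enzyme activity and reduce necrosis. A 0.5% suspension is a small load of a poorly absorbed, routinely used polymer, so that is implausible. Moreover, at equal dosing volumes, the lowest-dose group receives just as much vehicle and barely benefits. Giving vehicle to the comparison groups is tidy, but is unlikely to alter the answer.

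The other unseen step is arsenic delivery. Both compounds enter the gut, so reduced absorption could resemble protection within the liver. However, dissolved arsenite is absorbed rapidly and has an hour's head start, while biochanin A lacks the thiols that bind it strongly. Trapping enough to produce this rescue is unlikely. Altered arsenic metabolism or excretion remains possible, but would be a mechanism of real protection. Freezing some liver for arsenic measurement would allow that to be explored.

The result would support the claim that oral biochanin A at 20 or 40 mg/kg/day partly preserves hepatic superoxide dismutase and catalase activities and reduces liver injury in male rats during six weeks of arsenite exposure, with no evident gain above 20 mg/kg. It would not establish reversal of existing damage, or that enzyme preservation causes the protection, since healthier tissue may simply retain more activity. The design is adequate for that claim.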